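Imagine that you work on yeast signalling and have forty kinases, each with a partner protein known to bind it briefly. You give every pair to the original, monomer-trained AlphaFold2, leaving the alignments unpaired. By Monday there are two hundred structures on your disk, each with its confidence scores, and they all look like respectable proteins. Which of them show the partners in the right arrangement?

You will want to sort by confidence, but interface energy generally separates right from wrong better. Even interface pLDDT, which spots excellent models, confuses more of the moderately accurate ones with failures. Those failures often barely touch, which is probably why energy exposes them. So ease out clashes with Rosetta FastRelax, constraining backbone and side chains throughout. Then compute REF15 cross-interface energy in InterfaceAnalyzer. Around −16 units or below suggests a correct pose. Experience differs between laboratories, so try both the score and the cutoff on similar solved complexes first.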